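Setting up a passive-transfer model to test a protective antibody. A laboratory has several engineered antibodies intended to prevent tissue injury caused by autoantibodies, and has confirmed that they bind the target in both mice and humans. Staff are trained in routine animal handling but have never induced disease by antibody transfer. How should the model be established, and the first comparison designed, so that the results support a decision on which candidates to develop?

Build the model around patient IgG if it causes disease in mice, because protection against a monoclonal or animal antiserum may not predict protection against patients' epitopes.

1. Confirm that IgG from several patients binds mouse tissue and that the candidates block its effects in vitro. Prepare one low-endotoxin pool sufficient for the whole study.

2. Follow a published protocol for the disease, arrange training with an experienced laboratory, and obtain ethical approval with defined humane endpoints.

3. Pilot three IgG doses in three to five mice each, alongside healthy donor IgG. Expect to need milligrams per mouse, and choose the dose giving consistent, moderate injury.

4. Compare candidates at one dose, such as 30 mg/kg a day before transfer. Include an Fc-matched isotype, a known effective treatment and candidate-only groups, since target binders can themselves cause injury.

5. Size groups from the pilot, often eight to twelve, randomize across cages, and score blind. Predefine one injury endpoint and a success threshold, and measure candidate exposure.

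6. Retest the best two with dose responses, treatment after onset and independent patients' IgG, then advance the most broadly protective.

If patient IgG doesn't transfer disease, use target-humanized mice or human tissue. Animal antibodies are a reasonable fallback when they compete for the same epitopes as patient IgG.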